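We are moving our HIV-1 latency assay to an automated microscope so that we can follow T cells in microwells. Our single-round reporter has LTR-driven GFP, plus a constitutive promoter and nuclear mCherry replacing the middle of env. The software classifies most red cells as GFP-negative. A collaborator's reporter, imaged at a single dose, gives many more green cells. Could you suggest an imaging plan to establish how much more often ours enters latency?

A cell's green signal depends on its supply of Tat, whichever instrument records it. Your cassette lies between the tat/rev coding exons, where it can deplete Tat and Rev and manufacture silent cells. Longer imaging alone would simply document that defect.

Move the cassette beyond both second coding exons, near the env/nef junction, and accept losing Nef. Keep env disabled through a separate internal deletion, sparing the splice sites, Rev response element, polypurine tract and 3′ LTR.

Then image a dilution series of each reporter, counting all cells with a counterstain. Plot double-positive cells divided by red cells against red cells divided by all cells. Heavier inocula lower apparent latency, so compare reporters only where total infection overlaps. Use Deming regression, because both axes carry counting error.

Placement effects vary between laboratories, so test yours. Transfect the old reporter, the new one and their parent, and measure spliced tat/rev relative to gag by RT-qPCR. Low RNA together with a weak response to PMA and ionomycin points to the construct.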